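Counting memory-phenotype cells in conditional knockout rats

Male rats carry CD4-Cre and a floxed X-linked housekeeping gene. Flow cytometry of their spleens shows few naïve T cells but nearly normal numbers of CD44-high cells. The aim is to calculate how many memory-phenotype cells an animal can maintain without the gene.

Most people would use the CD44-high count, N. But suppose a fraction e escapes deletion and outgrows mutants G-fold. Its share becomes r = eG/(eG + 1 − e), which approaches one as mutants fail, even for tiny e. The mutant count is therefore N(1 − r).

Measure r in sorted naïve and CD44-high cells of both CD4 and CD8 lineages by genomic qPCR. With one gene copy, r = 2^(−ΔΔCt), normalizing the floxed exon to an unaffected locus and Cre-negative floxed cells. High r indicates replacement of mutants and provides no evidence that they became memory cells.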